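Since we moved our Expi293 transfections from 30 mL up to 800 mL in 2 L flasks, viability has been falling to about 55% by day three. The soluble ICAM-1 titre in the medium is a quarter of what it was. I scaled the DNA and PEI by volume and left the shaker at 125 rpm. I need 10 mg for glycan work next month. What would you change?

I'd drop to 400 to 500 mL per 2 L flask, with vented caps. At 800 mL you have much less surface per volume, so poor oxygen transfer and CO2 removal are the likeliest causes. Check the shaker throw too: 125 rpm suits a 19 to 25 mm orbit, but fuller flasks may need 140 to 150 rpm or baffles.

The next suspect is complex formation, because large volumes mix slowly and can give toxic PEI aggregates. Keep your ratio and about 1 µg DNA per mL of culture, prepare complexes separately for each flask, match your small-scale incubation time and add while swirling. Also check that the larger seed culture isn't overgrowing. It should be at 3 to 5 million cells/mL and over 95% viable.

To separate these, split one freshly transfected batch into 30, 400 and 800 mL cultures, alongside your usual 30 mL transfection from the same seed. Follow viability and titre daily. If the 800 mL does worst, it's aeration. If all three splits fail, it's the complexes, and if the control fails too, suspect the cells.

For the deadline, fall back on multiple small flasks at your proven fill ratio. Plan for 20 mg in the medium to cover purification losses, and harvest above roughly 80% viability. Don't pool in the 55% material, because dying cells release sialidases and immature glycoforms.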